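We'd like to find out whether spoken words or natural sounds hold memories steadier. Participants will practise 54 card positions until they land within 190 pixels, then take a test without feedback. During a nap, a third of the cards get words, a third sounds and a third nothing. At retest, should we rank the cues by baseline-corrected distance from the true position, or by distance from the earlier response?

Consider what your participants will know when practice stops. A wide tolerance lets each person settle on a private version of the answer, and any cue that doesn't supply the truth probably reinforces that version.

Neither words nor sounds supply it. A card can travel along an arc around its true position with no change in error, so even after baseline correction, the better cue could appear to tie with the worse.

Use distance from the earlier response as the main score, with accuracy alongside, although evidence for its greater sensitivity is still thin. Screen out baseline guesses and equate the three sets on starting error. Across all cards together, this distance should average less than final error in most participants. If it does, compare the cues on it; otherwise, rank them by error.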